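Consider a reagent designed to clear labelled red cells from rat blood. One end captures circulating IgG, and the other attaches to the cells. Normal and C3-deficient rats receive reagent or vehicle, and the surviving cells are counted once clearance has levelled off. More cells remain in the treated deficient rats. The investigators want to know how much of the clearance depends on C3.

Define clearance within each strain and IgG condition as D = 1 − (treated recovery / mean vehicle recovery). Because the reagent works through antibody, D depends on both C3 status and the IgG pool. Calling the normal pool W and the deficient strain's pool K, the observed gap is D(+, W) − D(−, K).

Adding and subtracting D(−, W) gives:

Gap = [D(+, W) − D(−, W)] + [D(−, W) − D(−, K)].

The first bracket is the effect of C3. The second comes from antibody differences and could be the whole gap. Equal IgG totals do not make it zero, since subclasses differ in activity.

To shrink it, give both strains, including vehicle controls, ample polyclonal IgG from one batch before challenge. Both pools then approach a common pool S, leaving approximately D(+, S) − D(−, S). Report that difference with a confidence interval.

Persistence supports a direct role, whereas closure means C3 is not required given suitable IgG. Pilot the amount in rats, confirm serum levels, and use a submaximal reagent dose to look for masked contributions.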